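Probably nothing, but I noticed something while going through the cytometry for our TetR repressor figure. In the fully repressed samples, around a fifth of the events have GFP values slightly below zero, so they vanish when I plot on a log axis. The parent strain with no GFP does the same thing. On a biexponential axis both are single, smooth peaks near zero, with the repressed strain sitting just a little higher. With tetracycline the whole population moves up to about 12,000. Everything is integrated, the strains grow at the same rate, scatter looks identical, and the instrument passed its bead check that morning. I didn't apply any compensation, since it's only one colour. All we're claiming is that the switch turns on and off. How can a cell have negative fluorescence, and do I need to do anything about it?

Nothing is wrong, and your data support the claim that the switch turns on and off.

The cells aren't emitting negative light. The cytometer estimates the background signal and subtracts it from each event. When a cell has almost no fluorescence, random optical and electronic noise sometimes leaves the result just below zero. This happens without any compensation, and your parent strain shows that it's simply how dark cells look at these settings.

The only thing to change is the plot. Use the biexponential axis, with identical settings for the parent, repressed and tetracycline samples, and make the linear region wide enough to hold the peaks near zero. Keep all the negative events, since dropping them would make the off state look brighter than it is. Report medians, because geometric means can't handle negative values.

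The small shift above the parent probably reflects slight leak, which is normal for TetR, so I'd describe the off state as "close to background". I'd also give the three medians instead of a fold change, since dividing by a number near zero gives an unstable ratio.

For the legend, something like "GFP fluorescence is shown on a biexponential scale, with the parent strain as the autofluorescence control" is enough. There's no need to rerun anything.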